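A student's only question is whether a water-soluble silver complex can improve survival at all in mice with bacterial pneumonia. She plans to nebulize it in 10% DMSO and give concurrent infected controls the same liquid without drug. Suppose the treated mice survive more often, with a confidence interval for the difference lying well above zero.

**1. What can go wrong with routinely testing in DMSO?**

Soluble silver compounds can lose survival benefit at higher doses in 10% DMSO while retaining it in water, so useful doses may be rejected or candidates misranked.

**2. Does that threaten her answer?**

It does not. She is neither ranking compounds nor choosing a dose, and hers already beats its matching sham. A larger benefit in water would give the same yes.

**3. What should she conclude?**

She should conclude that the complex can improve survival, without adding a water experiment.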